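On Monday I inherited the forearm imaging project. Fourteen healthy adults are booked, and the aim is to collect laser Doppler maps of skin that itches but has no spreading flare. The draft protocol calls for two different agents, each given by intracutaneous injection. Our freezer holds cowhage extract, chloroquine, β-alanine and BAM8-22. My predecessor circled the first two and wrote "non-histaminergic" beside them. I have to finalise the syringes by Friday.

That word doesn't settle anything. Flare depends on whether mechano-insensitive C-fibres are recruited, and the route matters as well as the agent. Cowhage earned its reputation on spicules. Injected extract dilates something like ten times as much skin and hurts more, presumably because it reaches deeper endings. Injected chloroquine also flares, with pain and little itch. Both circled choices are out.

I was tempted to discard BAM8-22 too, since it can release mast-cell histamine. But at a low dose I should expect only a small red patch, so it stays, alongside β-alanine.

I'll make BAM8-22 at 0.04 mg/mL and β-alanine at 8.9 mg/mL in synthetic interstitial fluid, pH 7.4, and give 50 µL per site, at least 10 minutes apart. I'll scan beforehand and at 1.5 and 3.5 minutes, keeping the larger area above baseline noise.

The supporting evidence is slim, so I'll first pilot both against vehicle and histamine. Anything spreading beyond about 1 cm², or itching less than 1 out of 10, gets reviewed.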